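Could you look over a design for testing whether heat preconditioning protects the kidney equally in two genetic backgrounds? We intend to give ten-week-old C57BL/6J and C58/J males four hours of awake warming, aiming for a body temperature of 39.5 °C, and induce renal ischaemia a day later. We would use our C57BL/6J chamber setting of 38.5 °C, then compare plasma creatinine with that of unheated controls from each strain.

Establish a separate setting for C58/J, beginning at 33.5 °C, before scheduling any ischaemia. That air temperature brings these males to 39.5 °C under the skin. Your 38.5 °C can send them over 40 °C, so an apparent difference in kidney protection could reflect a larger heat dose.

Why would a strain that is cooler at rest need less warming? My guess is heat from its hyperactivity, though weaker heat loss or a higher metabolic output would fit as well.

Implant transponders at least three days ahead and settle a removal threshold with your veterinarian. Follow two or three C58/J mice next to C57BL/6J at 33.5 °C with frequent readings, adding heat only if the C58/J mice stall below target. Check that the final setting holds each one at 39.5 ± 0.5 °C over four hours.

In the main experiment, log every mouse's temperature, report both chamber settings, and assess creatinine against each strain's own controls. Compare protection between backgrounds only once those logs show equivalent preconditioning.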